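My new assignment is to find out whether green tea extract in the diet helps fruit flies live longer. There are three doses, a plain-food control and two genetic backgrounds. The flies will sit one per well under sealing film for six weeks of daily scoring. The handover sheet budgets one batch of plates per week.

I must move every group onto fresh 96-well plates every 2–3 days. Sealed, moist food sheds water onto the walls, and those beads seem to kill flies. Backgrounds differ in vulnerability, so weekly batches could bury a dietary benefit in one of them under accidental deaths. Upsizing the wells would not fix that and might cost me older flies. The evidence is narrow, so I'll watch for wet bodies and relax the schedule only if a six-week pilot clears both backgrounds in each sex I use.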